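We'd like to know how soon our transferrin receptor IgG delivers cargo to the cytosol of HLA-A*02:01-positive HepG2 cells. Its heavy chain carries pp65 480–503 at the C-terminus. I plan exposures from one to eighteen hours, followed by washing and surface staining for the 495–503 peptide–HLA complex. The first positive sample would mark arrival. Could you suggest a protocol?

Replace the cargo with pp65 480–516 before collecting any time points. Your present fusion terminates at the epitope and can load HLA on the plasma membrane without entering, even at 4 °C. Your earliest positive could therefore precede any delivery, and ordinary washing will not undo the loading.

Continuing the native sequence for 13 residues prevents this. Use that full length and leave the upstream sequence as it is. With a tail shorter than about seven residues, the time course would stay blank however well the antibody delivered.

Expose cells to the rebuilt fusion at 37 °C for your chosen intervals. Alongside it, run equal concentrations of carrier alone and an escape-deficient 480–516 fusion, with minimal peptide in separate wells to verify the stain. Chill, wash and stain every sample identically.

Remember that the clock includes processing and transport to the surface as well as entry. Report the first rise above the negative controls as the onset of delivery-dependent presentation.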